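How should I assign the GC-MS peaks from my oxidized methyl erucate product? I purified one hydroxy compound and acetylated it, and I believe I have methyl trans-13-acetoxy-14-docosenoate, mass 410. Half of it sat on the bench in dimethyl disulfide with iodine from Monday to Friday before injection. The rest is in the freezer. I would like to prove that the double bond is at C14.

Pull out ion traces at m/z 398, 299 and 185 first. Your proposed compound is an allylic acetate, so it should mostly swap acetate for SMe, dropping 12 mass units and keeping a double bond. Hunting for the standard adduct at 504 would bypass your main products, a pair of thioethers with sulfur at C13 or C15.

The groups outside that three-carbon stretch weigh 213 on the ester side and 99 on the alkyl side. Add 86 to each to get 299 and 185, one fragment per isomer. The two tend to coelute, so compare the front and tail of each peak and call it a mixture if they don't separate. A little peak running ahead with the same spectrum probably holds the cis forms.

Don't assume four days has driven everything on to tris(methylthio) compounds. Expect only around a quarter of those, against more than half thioethers. They weigh 398 + 94 = 492, and adding 60 to each flanking group gives their fragments, 273 and 159. Stereoisomers may split them into several peaks. The proportions are not widely established, so check aliquots if you vary the iodine, time or temperature.

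You can back up the thioether assignment with proton NMR in CDCl3. Look for SMe around 1.97 ppm, CH–S around 2.99, and vinyl signals around 5.17 and 5.40 with a 15 Hz coupling.

None of this proves C14, because the 15-acetoxy-13-ene would give the same pair. Take some frozen material and hydrogenate it over Adams' catalyst before any hydrolysis. Make sure it is acetylated and methylated, then find the oxygen from the alpha-cleavage ions. Oxygen at C13 puts your original alkene between C14 and C15.

If you try the unacetylated alcohol, a day's reaction should give chiefly the regular bis(methylthio) adduct. Just skip acetonitrile/HCl hydrolysis afterward, since it breaks that adduct down, mostly to these same thioethers.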